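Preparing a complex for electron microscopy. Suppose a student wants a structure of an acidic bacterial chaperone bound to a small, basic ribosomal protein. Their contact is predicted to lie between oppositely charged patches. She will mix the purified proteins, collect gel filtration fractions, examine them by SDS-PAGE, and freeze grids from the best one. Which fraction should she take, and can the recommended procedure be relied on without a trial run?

She needs a fraction containing both proteins, and standard buffer may yield none, because salt weakens charge attraction. Adenovirus C5 hexon and human lactoferrin survive gel filtration together at 5 mM NaCl, yet largely separate at 10 mM.

Dialyze both proteins into 20 mM HEPES, 5 mM NaCl, pH 7.2. Combine them with a twofold molar excess of the smaller, hold for five minutes on ice, inspect for precipitation, and run in matching buffer. Repeat at the usual salt, with single-protein controls for both conditions. Identify co-elution on gels, since a basic protein can vanish by sticking to resin.

The controls, the gel criterion and the need to count every ion source hold without a trial. The salt limit needs one, since it is known for only that pair, and so does solubility. Aggregation rules out the low-salt route.

If both buffers preserve the complex, freeze from the usual one. If neither does, test binding in solution. If only 5 mM works, raise NaCl in small steps to find the limit, confirm binding without resin, and freeze below that limit, treating physiological relevance as unproven.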